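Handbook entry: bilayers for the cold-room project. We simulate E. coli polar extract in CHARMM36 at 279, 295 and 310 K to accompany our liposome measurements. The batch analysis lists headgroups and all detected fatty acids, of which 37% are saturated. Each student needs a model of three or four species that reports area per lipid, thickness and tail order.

1. Match saturated, unsaturated and cyclopropanated fractions alongside headgroups, including a lipid with no saturated tail, such as PG with two cy17:0 cis-9,10 chains. Palmitoyl at every sn-1 position forces 50% saturation and risks gelling.
2. Use 18:1 Δ9 for unsaturated chains. Keeping only native Δ11 loses chain variety and can over-order cold bilayers; a more central kink compensates.
3. Check all three properties against a full-composition simulation at each temperature, with microsecond replicates at 279 K, because this substitution has had mixed success elsewhere.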